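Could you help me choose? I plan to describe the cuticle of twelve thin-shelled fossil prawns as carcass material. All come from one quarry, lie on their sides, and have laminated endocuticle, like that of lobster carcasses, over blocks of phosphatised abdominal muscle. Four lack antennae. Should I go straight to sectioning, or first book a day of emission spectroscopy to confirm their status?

Your lobster comparison made me pause, since a benchmark from one class can project that class's behaviour onto another. Physiologists meet this when rates from one type of oximeter overpredict the fall in forearm oxygen reported by a different type. With thin prawns, the danger is that moults can remain laminated, so the lobster criterion admits them as carcasses.

That error needs a specimen that could be a moult, and you have none. A prawn takes its abdominal muscle with it when it sheds, and all twelve of yours still contain theirs. Spectra help with bodies that look empty, and would not change these assignments.

Go straight to sectioning. Describe all twelve as carcasses, including the four without antennae, and cite the muscle as your evidence.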